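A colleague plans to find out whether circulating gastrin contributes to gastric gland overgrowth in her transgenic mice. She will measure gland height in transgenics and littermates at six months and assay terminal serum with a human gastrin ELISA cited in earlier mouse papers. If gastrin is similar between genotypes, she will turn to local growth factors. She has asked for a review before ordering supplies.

Add serum from about four known high-gastrin mice, such as Kcnq1 knockouts, and four age-matched controls to the same run. Fast every animal alike and keep all blood cold. Citations are not validation: one human gastrin ELISA already used in mice is reported to miss an established elevation, so similar readings could send her after growth factors prematurely.

If the reference groups separate as expected, she can keep the kit. If they overlap, her null says nothing, and she should send reserved aliquots for a mouse-validated radioimmunoassay before dropping gastrin.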